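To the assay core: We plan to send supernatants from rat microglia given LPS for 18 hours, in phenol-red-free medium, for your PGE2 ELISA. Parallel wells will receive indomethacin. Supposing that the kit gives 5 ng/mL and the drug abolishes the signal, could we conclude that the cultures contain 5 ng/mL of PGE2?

Not yet, because your measurement and your control may both cover a whole family. Whatever is measured along with a target gets added to it. Calipers on a small mouse cheek tumour, for example, also span muscle and report tumour volume that isn't there.

Your surrounding muscle could be other cyclooxygenase products. Indomethacin suppresses those too, so you could confirm the pathway while overstating PGE2.

In activated macrophage supernatants, PGE2 ELISAs can read notably above LC-MS/MS, probably by recognising such relatives. The evidence is mixed even there, and for microglia this is only a suspicion. Please snap-freeze paired aliquots so we can check by LC-MS/MS, adding 2–3 ng/mL PGE2-d4 before extraction and separating PGD2. Meanwhile, report "immunoreactive prostaglandins" and use the values comparatively.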